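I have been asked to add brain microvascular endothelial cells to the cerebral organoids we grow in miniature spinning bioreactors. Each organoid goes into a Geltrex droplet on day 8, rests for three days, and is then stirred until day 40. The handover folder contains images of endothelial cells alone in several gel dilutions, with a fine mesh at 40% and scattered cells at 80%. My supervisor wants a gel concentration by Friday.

A quick answer of 40%, or a compromise at 60%, would give me droplets too soft to trust under an impeller. Even 60% breaks easily with collection and shaking, and I see no reason to expect stirring to be kinder.

Nor do the scattered cells rule out 80%. Those wells contained no tissue. My droplets only have to carry the cells until the gel degrades and the expanding organoid meets them. They then form networks on its surface and grow inward.

I will therefore propose 80%. For each organoid, I will mix 20 µL of Geltrex on ice with 5 µL of cells at 10 million per mL, embed, and set for 30 minutes at 37°C.

That starting point rests on limited experience with shakers, so I will run 70% and 90% beside it in our bioreactors, all at 2,000 cells per µL. I will count intact droplets, measure CD31-positive networks on the organoids, and check sections for ingrowth. I will go softer only if networks at 80% are inadequate and the softer droplets survive stirring.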